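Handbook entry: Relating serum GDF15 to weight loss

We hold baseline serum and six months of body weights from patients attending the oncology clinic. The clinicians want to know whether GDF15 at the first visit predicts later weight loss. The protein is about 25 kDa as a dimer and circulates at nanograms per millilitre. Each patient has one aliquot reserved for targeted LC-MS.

The prediction depends on removing albumin without discarding GDF15.

1. Dilute 100 µL of serum with 100 µL of pure water. This choice matters most, because added salt makes small proteins precipitate alongside albumin. Avoid PBS and other buffers.
2. Mix in 300 µL of acetonitrile to reach 60%. Stopping at 50% leaves more albumin dissolved. Omit urea, which may do likewise, since the solvent already partly unfolds proteins.
3. Bath-sonicate for 10 minutes at 20 °C, spin at 12,000 × g for 10 minutes, and vacuum-dry the supernatant, where small proteins remain. Levels near 1 ng/mL may also need size exclusion.
4. Rehearse on pooled serum at 45–70% in five-point steps, because evidence for the salt effect is qualitative. Examine both fractions by stained gel and GDF15 immunoblot, and adopt the lowest percentage that separates albumin from GDF15.
5. Compare intact GDF15 spiked before and after precipitation, since labelled peptides added later miss this loss.
6. Measure replicate preparations before modelling weight loss. Scatter of about a third is plausible and would weaken a real association.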